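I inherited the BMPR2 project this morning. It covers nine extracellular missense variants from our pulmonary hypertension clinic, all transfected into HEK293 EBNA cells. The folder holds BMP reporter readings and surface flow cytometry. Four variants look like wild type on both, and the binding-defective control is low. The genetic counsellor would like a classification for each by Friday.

I can't call those four normal yet. Production cells can hide a defect in both readouts, perhaps by folding marginal proteins better. The binding control doesn't reassure me, because it would fail in any host. Evidence for masking is slim, so I'll check directly by repeating both assays in pulmonary endothelial cells and a liver-derived line, keeping constructs and timing identical. Against each host's benign and pathogenic controls, two passes will mean normal and two failures damaging, whatever EBNA showed. A split stays host-dependent. On Friday, I'll list the four as awaiting confirmation.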